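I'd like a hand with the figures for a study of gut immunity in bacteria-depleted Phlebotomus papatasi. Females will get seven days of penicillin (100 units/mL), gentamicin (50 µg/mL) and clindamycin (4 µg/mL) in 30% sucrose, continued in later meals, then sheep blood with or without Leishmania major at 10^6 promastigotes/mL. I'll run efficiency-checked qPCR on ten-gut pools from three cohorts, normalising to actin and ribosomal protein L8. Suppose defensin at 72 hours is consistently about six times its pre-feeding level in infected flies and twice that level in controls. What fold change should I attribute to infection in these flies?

Let's put the pre-feeding level at 1. At 72 hours we have 2 in flies given blood alone and 6 in flies given blood plus parasites. Feeding and the passage of time already account for a doubling, so our comparison is with the blood-fed controls, and the shared baseline cancels when we divide.

Before settling on that, we should ask whether the antibiotics leave us with a badly abnormal infection. To undermine the comparison, they would have to largely eliminate or arrest the parasites. Penicillin and gentamicin at about these concentrations are routine in Leishmania culture, and 4 µg/mL clindamycin is a low dose unlikely to do much to promastigotes. Losing the gut bacteria could affect later development into transmissible forms, but at 72 hours we are mainly looking at early growth around the blood meal. Both groups get the same drugs, and bacteria-depleted flies are the population we set out to study, so any influence of depletion is part of the answer we want.

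Could digestion shift our reference genes? It might move both values relative to unfed guts, but we are comparing guts at the same time after feeding, using two references, so that shift should largely cancel too.

We therefore attribute about a threefold increase to infection, since 6 divided by 2 is 3, or about 1.6 on a log2 scale. We can report it as threefold higher defensin transcript than in time-matched, blood-fed controls at 72 hours in antibiotic-treated females.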